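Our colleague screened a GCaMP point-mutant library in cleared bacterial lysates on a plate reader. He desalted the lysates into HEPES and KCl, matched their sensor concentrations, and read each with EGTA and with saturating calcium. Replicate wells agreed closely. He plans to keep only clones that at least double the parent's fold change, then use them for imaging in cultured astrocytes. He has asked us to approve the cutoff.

The calcium-free reading of a GCaMP can be several times higher in millimolar magnesium, even though the saturated reading stays the same. A single mutation can greatly change this rise, so dividing by the parent's result does not cancel it. Desalting removed the magnesium from these lysates, whereas cytosol holds roughly 0.5–1 mM free. A clone that stays dark in magnesium could therefore miss his cutoff and still be the best in astrocytes.

He should reread the library before discarding anything. Each clone needs four conditions: calcium-free and calcium-saturated, each with and without 1 mM free Mg²⁺, calculated allowing for chelation and held at cytosolic pH. He should rank by R = Fsaturated/Fcalcium-free in the magnesium wells. Dividing the calcium-free signal with magnesium by that without gives M, which shows each clone's sensitivity. If only the baseline moves, an M of 3 cuts R to a third.

Few sensors have been characterized this way, so he should confirm the finalists in astrocytes with ionomycin and a physiological stimulus, checking that they are also bright enough.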